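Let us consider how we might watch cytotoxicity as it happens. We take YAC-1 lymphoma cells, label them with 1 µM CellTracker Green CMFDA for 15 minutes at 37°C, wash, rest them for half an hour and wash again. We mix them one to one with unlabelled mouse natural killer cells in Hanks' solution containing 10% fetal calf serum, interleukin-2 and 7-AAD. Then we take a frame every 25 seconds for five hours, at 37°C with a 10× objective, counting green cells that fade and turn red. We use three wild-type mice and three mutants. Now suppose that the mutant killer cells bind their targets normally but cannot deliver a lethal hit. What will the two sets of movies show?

CMFDA is trapped in the cytoplasm and 7-AAD is excluded by intact membranes, so a dying target loses green as its nucleus turns red. Could the dye itself kill? A brief, washed-out 1 µM loading is gentle, and both sets share the same targets and illumination, so it should not obscure the comparison.

In the wild-type movies, we will see killers attach and some targets bleb, fade and redden, typically tens of minutes to a few hours later, with deaths accumulating over the five hours. In the mutant movies, we will see contacts form just as often, and perhaps last longer, but the targets will stay green, apart from occasional spontaneous deaths.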